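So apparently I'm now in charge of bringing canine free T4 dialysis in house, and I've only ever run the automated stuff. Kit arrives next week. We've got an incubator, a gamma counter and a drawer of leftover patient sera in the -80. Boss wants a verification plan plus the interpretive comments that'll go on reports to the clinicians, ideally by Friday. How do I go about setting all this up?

Give your boss the plan and draft comments on Friday, and allow about a month for verification. First confirm that your licence covers iodine-125, check the counter, and arrange comparison testing with an established veterinary dialysis lab.

Follow the insert, typically overnight dialysis at 37°C followed by radioimmunoassay of the dialysate. Check the incubator with an independent thermometer, since temperature shifts binding, and practise on pooled serum. Reject leaking cells, because serum in the dialysate gives falsely high results.

Set acceptance limits beforehand, such as a CV under 15%. Run low, normal and high pools in replicate over five days, including the dialysis step, and check the lower reporting limit. Compare forty split samples across the range using a difference plot and classification agreement. Your leftovers suit this, provided they weren't repeatedly thawed or from heparinised dogs. Include sick euthyroid dogs with low total T4. Labs' results in these are mixed, from under half to nearly all reading normal, so check your own rate before quoting one. Verify the proposed canine interval with twenty healthy dogs, accepting it if no more than two fall outside. Keep sending out until everything passes.

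For low results, I'd write, "Supports hypothyroidism given compatible signs, especially with high TSH. Illness, glucocorticoids, phenobarbital and sulphonamides can also lower free T4. Low total and free T4 during illness do not establish hypothyroidism. After acute illness, retest once recovered, two to four weeks after discharge." For normal results, use "Hypothyroidism is unlikely. If suspicion persists, check TSH and thyroglobulin antibodies and retest in four to eight weeks." For high results, use "Consider supplementation, dietary thyroid tissue, thyroid tumour, nonthyroidal illness, heparin or warm transport."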